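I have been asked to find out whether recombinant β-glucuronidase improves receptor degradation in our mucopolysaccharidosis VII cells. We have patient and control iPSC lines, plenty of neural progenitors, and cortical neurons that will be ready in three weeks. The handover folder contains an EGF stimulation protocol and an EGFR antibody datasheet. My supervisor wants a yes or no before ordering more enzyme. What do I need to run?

I should wait for the neurons and follow two receptors. Patient neurons can clear EGFR normally while retaining the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Progenitors can clear both, so either shortcut could hide a defect that enzyme corrects.

I will stimulate control, patient and treated neurons with EGF or, for CAR, canine adenovirus type 2 fiber knob protein. For each receptor, I will express receptor/actin as a percentage of baseline, choosing times when controls show clear loss. Evidence for this selectivity is thin, so my blots must decide.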